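Less than 200 μm separates the islands on some printed gene-delivery arrays, each meant to give its cells one construct. I read that rinsing around seeding can mix up the constructs, possibly by sweeping vector or loosely attached cells across the gaps. What interests me is that placing something doesn't establish where it will be after a force has acted.

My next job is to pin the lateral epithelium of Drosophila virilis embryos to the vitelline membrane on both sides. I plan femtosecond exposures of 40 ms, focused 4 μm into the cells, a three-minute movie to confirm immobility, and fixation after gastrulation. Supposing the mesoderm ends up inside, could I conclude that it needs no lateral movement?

I would be trusting a position checked before the main disturbance. My pinned cells correspond to the printed material, and the ventral pull to the rinse, although I can't leave mine out. If they slipped after the movie, I would credit a freed tissue with invaginating under restraint.

So I couldn't conclude that. In D. melanogaster, anchors focused 2–5 μm deep hold briefly and then detach, while those at the epithelium–membrane interface last through invagination. For virilis this is only a suspicion, which I'll check by comparing both depths. For the real test I'll start at the interface, refocus along its curve, and film throughout. I'll count an embryo as constrained only while kymographs show both rows stationary.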